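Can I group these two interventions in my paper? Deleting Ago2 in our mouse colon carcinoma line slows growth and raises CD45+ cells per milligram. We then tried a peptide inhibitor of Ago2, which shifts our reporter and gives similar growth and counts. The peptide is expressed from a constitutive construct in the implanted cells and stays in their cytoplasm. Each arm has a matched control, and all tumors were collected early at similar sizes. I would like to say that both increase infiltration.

Yes. The time to worry is when an inhibitor circulates, because it can then reach leukocytes and their precursors. A drug such as acriflavine can match a knockout's growth effect and pass specificity controls while lowering infiltration and working without T or B cells. Reports on that vary, so check it directly if you ever move to systemic dosing.

Your peptide is confined to the cancer cells, just like the deletion, so host cells are never exposed. Compare each arm with its control as usual, give fold changes with confidence intervals, and report that both increase infiltration.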